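When does no signal mean that nothing is there? Chemists follow excited molecules by knocking electrons out with a light pulse. A slow intermediate can escape notice, possibly because ionising it takes more energy than the pulse carries, and the whole cascade then looks too quick.

Microbiologists tracing Listeria use PCR to find a lineage's marker gene. Yet nearly identical isolates can lack that gene, so discarding negatives discards true matches. The mechanisms differ, but each test demands something that only some forms of its target offer.

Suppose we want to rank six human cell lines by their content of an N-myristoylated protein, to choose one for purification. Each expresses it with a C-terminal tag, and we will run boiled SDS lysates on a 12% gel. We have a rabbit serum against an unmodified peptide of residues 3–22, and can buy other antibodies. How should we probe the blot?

We want a total, and one candidate detector inspects only a short stretch beside a modification. Any form that it cannot engage drops out of the count. Our serum corresponds to the pulse or the primers, and myristoylated protein to the overlooked intermediate or isolate. We might reject our best producer and pick the line with the most unmodified protein.

You couldn't deduce this from the sequence, since the modified glycine, residue 2, lies outside the peptide. Nevertheless, such a polyclonal serum can be almost blind to myristoylated protein, even after SDS. The evidence is limited to one serum, and the mechanism is untested. So rank the lines with an antibody to the tag. Before substituting the serum, probe dilutions of confirmed myristoylated protein and a Gly2-to-alanine mutant with both antibodies, and require similar serum-to-tag ratios for the two forms.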